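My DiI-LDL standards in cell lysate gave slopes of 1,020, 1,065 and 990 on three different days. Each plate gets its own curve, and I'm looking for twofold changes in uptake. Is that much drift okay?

Yes, that is fine. Your slopes average 1,025 with a coefficient of variation of about 4%, which is good for standards made on different days and tiny beside a twofold change. They also show no steady trend, and running a curve on each plate corrects for this sort of variation anyway.

Carry on as you are, keeping the standards in the same lysate as the samples and the readings within the linear range. Put control and treated wells on the same plate, normalize to cell protein, and compare fold changes across at least three independent experiments. The cells will probably vary more than your curves do.

Keep a running record of the slopes. As a rule of thumb, I would only check the dilutions, reader gain and age of the stock if one moved by more than about 15 to 20%. A new lot of DiI-LDL can shift the slope because labeling varies, so run the old and new lots side by side when you switch.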